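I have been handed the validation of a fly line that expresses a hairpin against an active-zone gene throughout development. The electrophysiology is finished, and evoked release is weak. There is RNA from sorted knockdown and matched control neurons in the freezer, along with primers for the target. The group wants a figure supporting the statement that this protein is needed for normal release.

What would that figure have to exclude? A low target signal tells me the hairpin works. Normal levels of predicted off-targets clear only a few sequence matches. Neither tells me whether the remaining release machinery is intact after days of knockdown. Rbp RNAi, for instance, can remove about half of unc-13 mRNA and pull down cac and Rim too. A partner's protein can end up nearly as low as if I had targeted it.

So my first job is to order primers for every close partner whose loss would weaken release. They belong in the main figure.

For each, I'll raise the per-cycle amplification factor to the power (control Ct − knockdown Ct), then divide by the geometric mean of the corresponding values for stable references. I need enough independent samples to see a drop of a third. An interval that still allows such a drop leaves the question open.

If something falls, I'll sum its staining within Brp-marked active zones and call the line a combined perturbation. I can't assume the coupling applies to these neurons or explains their defect. A non-overlapping hairpin and partner restoration would test that.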